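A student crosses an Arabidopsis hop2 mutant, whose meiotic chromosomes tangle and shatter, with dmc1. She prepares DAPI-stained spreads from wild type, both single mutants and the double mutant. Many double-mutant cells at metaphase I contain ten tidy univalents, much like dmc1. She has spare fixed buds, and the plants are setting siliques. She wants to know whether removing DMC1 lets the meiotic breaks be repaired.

**1. How can tidy univalents arise?**

They can come from repaired chromosomes or from broken ones whose pieces stay in place, probably held against the sister by cohesion. Centromeric cohesion persists until anaphase II, so even anaphase I can exaggerate rescue. This explanation has not been tested directly, and she should compare the two divisions herself.

**2. Which cells should decide the matter?**

She should score about 50 or more cells per genotype at anaphase II to early telophase II, from several plants, keeping metaphase II separate. For each plant and stage, she divides fragmented cells by cells scored. She also counts fragments and bridges, since percentages can saturate. Whole chromosomes distributed unequally are not breakage.

**3. What would justify saying that repair is restored?**

Fragmentation must stay near the dmc1 level after sisters part, and breaks must be shown to form. Seeds per silique should approach the low dmc1 value. If nearly every anaphase II cell is fragmented, the phenotype is milder but repair remains defective.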